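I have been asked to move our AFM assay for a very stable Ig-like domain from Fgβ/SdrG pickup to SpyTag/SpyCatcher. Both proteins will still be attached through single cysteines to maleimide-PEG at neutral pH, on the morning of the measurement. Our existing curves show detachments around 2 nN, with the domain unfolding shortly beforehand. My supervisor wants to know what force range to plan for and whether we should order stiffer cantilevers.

My first thought was that an isopeptide bond must buy us more force. But the tether also contains two maleimide-thiol adducts, which are relatively weak while their rings are closed. Tension encourages hydrolysis to the stronger, open form. Because SdrG lets go, our tip anchors get stretched again and again, and they have probably been toughening as we measure. A SpyCatcher tether will go to failure on its first pull, with both anchors fresh.

So I should plan for a maximum below our present 2 nN and keep the current cantilevers. We might even lose the unfolding peak.

The evidence for this is thin and gives no size for the drop, so I need a pilot. I will run the new construct on untreated anchors and on anchors hydrolyzed in mildly alkaline buffer after coupling, treating both tip and surface and checking that the protein survives. I will keep single tethers with the right fingerprint and compare medians and upper percentiles at matched loading rates. A gain would implicate the closed rings. If force is all we want, I will recommend staying with SdrG.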